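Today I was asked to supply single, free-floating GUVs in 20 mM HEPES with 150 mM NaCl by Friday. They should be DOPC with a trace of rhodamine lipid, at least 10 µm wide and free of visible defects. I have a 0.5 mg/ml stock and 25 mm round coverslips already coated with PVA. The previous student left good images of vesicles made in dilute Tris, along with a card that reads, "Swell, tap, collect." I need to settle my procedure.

That card was written for low salt, where vesicles close into separate spheres. My buffer should instead give crowded domes that stay joined to the film, so a tap would shed whole bunches. I need fewer vesicles and a mild flow to lift them. Sonication would cost me size and leave tubules, and electroformed vesicles detach poorly in saline.

Each coverslip is about 4.9 cm². Aiming for 1.3 µg/cm², I need 1.3 × 4.9 ÷ 0.5, or about 13 µl, spread uniformly. I will give it two hours or longer under vacuum, then an hour in 1 ml of buffer on the bench. Focusing at the film and a few micrometers higher will tell me how crowded the growth is.

To harvest, I will gently cycle 200 µl through a pipette just above the surface, taking care not to bump anything. The receiving chamber gets 3 mg/ml beta-casein for five minutes, and I will transfer with a cut tip.

This load is only a first guess. Touching rings after transfer will mean trying less.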